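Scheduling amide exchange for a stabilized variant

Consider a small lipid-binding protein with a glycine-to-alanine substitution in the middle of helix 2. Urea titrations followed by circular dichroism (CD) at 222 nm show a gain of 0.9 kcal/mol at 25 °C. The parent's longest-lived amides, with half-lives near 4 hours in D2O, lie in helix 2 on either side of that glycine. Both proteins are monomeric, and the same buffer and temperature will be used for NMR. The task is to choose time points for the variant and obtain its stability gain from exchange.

Begin by locating the substitution. Ellipticity at 222 nm counts every helix, whereas the slowest amides report on the last structure to open. When a modification steadies a helix that frays independently, a two-state CD fit can overstate the global gain, and core exchange may hardly change. Here, however, the substitution sits among the parent's slowest amides. It acts on the core itself, so the usual prediction is appropriate.

1. Convert the gain to a slowing factor, exp(ΔΔG/RT). With RT = 0.592 kcal/mol, this is about 4.6, giving an expected variant half-life near 18 hours.

2. Sample each protein from about a quarter of its half-life to three half-lives. That means 1 to 12 hours for the parent and roughly 4.5 to 55 hours for the variant.

3. Transfer the proteins into identical D2O buffer at equal concentrations. Record a spectrum immediately, then collect serial two-dimensional spectra across those windows.

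4. Normalize the peak intensities to a nonexchanging reference. Fit each to I(t) = A exp(−kt) + C to obtain the observed rate, k.

5. Calculate each protection factor as PF = k_intrinsic/k, using intrinsic rates appropriate to the sequence, pD and temperature. The substitution changes the intrinsic rates of its own amide and the following one.

6. Confirm EX2 behavior, in which the structure recloses much faster than exposed amides exchange. Observed rates should follow intrinsic rates after a modest pD change that leaves stability unaltered.

7. Compute ΔΔG = RT ln(PF_variant/PF_parent) for the most protected core amides, and report their mean with its uncertainty. List other sites separately, since they can exchange through local openings.

Expect a result near 0.9 kcal/mol. Nothing about this substitution calls for discounting the CD value, and shortening the variant's run would leave much of its decay unrecorded.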